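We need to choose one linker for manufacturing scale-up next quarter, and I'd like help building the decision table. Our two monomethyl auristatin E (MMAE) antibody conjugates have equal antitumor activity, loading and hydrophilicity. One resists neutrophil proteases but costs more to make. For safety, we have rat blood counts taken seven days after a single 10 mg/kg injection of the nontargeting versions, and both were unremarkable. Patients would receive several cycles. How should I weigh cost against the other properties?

Mark marrow safety as unknown for now, because it could reverse your choice. Your table would score it as a tie and favor the cheaper linker. However, first-week suppression appears to follow hydrophobicity, which you matched, while any benefit of protease resistance tends to emerge as doses add up.

Fill that cell with a 29-day rat study. Administer vehicle or each nontargeting conjugate intravenously once weekly for four doses, starting on day 1, at 10 mg/kg if loading is about four. Use five or six animals per arm and verify similar antibody exposure. Measure reticulocytes and neutrophils before the day 8 and day 22 doses and at termination, when you also grade sternal and femoral marrow. To save money, omit interim necropsies and keep every dose.

If the cleavable arm falls behind late and histology agrees, resistance has a benefit to set against its price. If the arms remain alike, cost can reasonably weigh more. This approach has limited evidence behind it, and it does not address toxicity mediated by your target.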